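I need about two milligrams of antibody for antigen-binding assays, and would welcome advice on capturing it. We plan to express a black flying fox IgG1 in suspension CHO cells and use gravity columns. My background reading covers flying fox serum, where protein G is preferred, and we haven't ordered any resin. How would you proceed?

Start by asking whether your reading describes the material you will have. Findings about a blend need not hold for an ingredient, because the other ingredients contribute to the result. Serum can contain several IgG subclasses, which is probably why it is a poor guide here, though that hasn't been tested. Following it would make you reject protein A unnecessarily.

Select by your own subclass: recombinant black flying fox IgG1 can be purified on either resin, and protein A allows slightly milder elution. Load clarified supernatant onto protein A and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, then neutralise promptly and exchange into PBS. Save the flow-through, and change to protein G only if substantial intact antibody escapes a column loaded below capacity.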